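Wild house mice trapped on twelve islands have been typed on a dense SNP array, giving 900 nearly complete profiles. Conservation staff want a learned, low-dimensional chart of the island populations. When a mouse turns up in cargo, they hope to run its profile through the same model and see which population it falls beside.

Each mouse draws two alleles from its island's pool, giving approximately g ~ Binomial(2, f) at allele frequency f. Island-mates thus differ in values, with nothing marking where. Contrastive pairs should differ likewise.

Sample r ~ Uniform(0, 0.99) per view, however unnatural that seems, and set P(0→1) = P(2→1) = r and P(1→0) = P(1→2) = r/2. Masking is merely an add-on: no amount creates conflicting calls, which may explain why relying on it can multiply assignment errors about fourfold. That figure is tentative, so verify it using mice excluded from training.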